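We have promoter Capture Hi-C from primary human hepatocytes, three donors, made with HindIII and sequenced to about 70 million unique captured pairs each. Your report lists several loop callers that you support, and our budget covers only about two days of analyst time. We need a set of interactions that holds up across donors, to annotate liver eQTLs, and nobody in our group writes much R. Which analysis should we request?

Request CHiCAGO, run on the three donors together as replicates and then on each donor separately. It was designed for promoter capture, its default settings suit HindIII, and your depth is adequate. Starting from filtered alignments, this should fit into two days of analyst time.

Use the joint calls at the standard score of 5 or more as your master list. For the set that holds up across donors, I would keep those that also score at least 3 in two or more donors, and flag those supported in all three. Requiring 5 in every donor would discard many real contacts through sampling noise alone. Sparse sampling can also shift a call by a few fragments, so count donor support for the same bait within about 20 kb, labelling exact matches separately. The benefit varies between datasets, so have the analyst check that tolerance against the distances between donors' nearest calls. Ask for a quick check of donor similarity, cis fraction and capture efficiency first, so that a weak library does not distort the filter.

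Have the eQTL overlap included in the job, and supply your variants with their target genes on the same genome build. Fine-mapped credible sets are best, or otherwise use lead variants plus proxies with r² of at least 0.8. Overlap them with the jointly called fragments, since 20 kb is too coarse to pinpoint an enhancer. The main deliverable should be a spreadsheet listing each variant, its eQTL gene, the contacted promoter, the distance, and the joint and donor scores and read counts. With BEDPE files and browser tracks as well, you will not need R.

Ask for variants in the immediately adjacent fragment to be labelled separately, along with baits covering several promoters and contacts between two baits. Variants in or next to the bait should be marked as too close to assess, since many eQTLs lie there and a missing loop is not evidence against them. Enrichment for liver H3K27ac over distance-matched controls is a useful check on the final set.

If long runs of significant fragments leave important loci ambiguous, Peaky can narrow them down later. ChiCMaxima is an option for a shorter list of distinct peaks, but I would spend any spare time on the annotation before adding a second caller.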